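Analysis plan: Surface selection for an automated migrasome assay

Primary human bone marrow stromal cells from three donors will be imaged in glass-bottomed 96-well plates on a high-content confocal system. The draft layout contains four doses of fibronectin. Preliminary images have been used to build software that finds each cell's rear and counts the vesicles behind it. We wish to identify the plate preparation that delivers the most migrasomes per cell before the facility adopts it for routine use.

Rationale. We will amend the layout to include poly-L-lysine as the leading candidate. Both the draft and the software assume that migrasomes require locomotion, yet these cells also form them where an edge pulls inward while the cell stays in place. Poly-L-lysine tends to outyield fibronectin, laminins and collagen IV, probably by securing fibres better. A fibronectin dose series could never reveal that advantage.

1. Layout. Each plate will carry poly-L-lysine and fibronectin, both at 5 µg/cm², in randomised wells. Concentration in µg/mL will equal five times the wetted area in cm² divided by the volume in mL. For 0.3 cm² and 0.05 mL, this is 30 µg/mL.
2. Culture. Each donor will be run independently at passages 3–5 in low-glucose DMEM with 10% fetal calf serum, at a density that keeps networks apart.
3. Endpoint. Plates will receive paraformaldehyde at 24 hours, since attached counts may decline later, followed by fluorescent wheat germ agglutinin.
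4. Detection. The search region will extend all around each cell. It will cover fibre shafts, branches and ends, and accept both small triangular and large rounded migrasomes. Detached objects will be logged separately. A subset will be checked by eye and by TSPAN4 staining.
5. Outcomes. The primary outcome will be migrasomes per cell, from more than 50 cells per coating per run. The fractions with fibres and with migrasomes will be reported separately, each from more than 150 cells.
6. Decision. We will select the surface with the higher median count, provided that the order agrees in all three runs. Disagreement will be reported as inconclusive.

Scope. Support for the expected ranking is limited, so we assume no particular effect size. Fixed images cannot separate greater formation from better retention. Facility users who need trails or a physiological matrix will be directed to fibronectin or laminin-411.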